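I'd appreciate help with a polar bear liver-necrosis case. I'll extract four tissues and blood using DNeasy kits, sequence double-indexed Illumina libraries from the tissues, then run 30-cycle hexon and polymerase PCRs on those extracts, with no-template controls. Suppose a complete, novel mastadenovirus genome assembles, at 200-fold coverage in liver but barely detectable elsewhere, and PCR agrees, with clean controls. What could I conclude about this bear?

Column extraction and shotgun sequencing work best on samples with plenty of DNA, where the sample swamps anything in the reagents. Contamination becomes troublesome in low-input material, and your PCR could not exclude it alone, because it uses the same extracts and no-template controls bypass extraction. Bear tissue, however, normally supplies abundant DNA, even with some necrosis, and adenoviral double-stranded DNA is well suited to these methods. A kit contaminant should appear across tissues processed alike, whereas yours would have to supply an entire mammalian adenovirus genome at 200-fold coverage in just the diseased organ. That is very unlikely. Library reagents also cannot explain a positive PCR on the original extract.

The faint signals elsewhere deserve less confidence. Slight carryover from liver, residual index misassignment or virus in blood could each produce them, so they do not establish infection of those organs. None of these explains the strong liver signal.

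You could conclude that this bear was infected with a previously undescribed mastadenovirus, concentrated in the liver among the tissues sampled. Since related viruses, such as canine adenovirus 1, cause necrotizing hepatitis, it is a strong candidate for the cause of the lesions. DNA abundance alone does not prove that it caused the necrosis or death, or that polar bears are its natural host. To strengthen the causal link, look for intranuclear inclusions and use in situ hybridization to see whether the virus lies in hepatocytes in and around the necrotic areas.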